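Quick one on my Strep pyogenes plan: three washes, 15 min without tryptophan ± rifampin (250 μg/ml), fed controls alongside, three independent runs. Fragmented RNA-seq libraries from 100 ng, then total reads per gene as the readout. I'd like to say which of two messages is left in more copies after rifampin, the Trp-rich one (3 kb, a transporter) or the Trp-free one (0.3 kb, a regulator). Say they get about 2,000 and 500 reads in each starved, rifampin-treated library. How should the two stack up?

The Trp-free regulator message comes out ahead, with roughly 2.5 times as many copies, even though it has a quarter of the reads.

The reason is length. In a fragmented library, a 3 kb message supplies about ten times as many fragments as a 0.3 kb one, so equal copy numbers would give the transporter a tenfold lead in reads. It has only a fourfold lead. Dividing by length gives about 670 reads per kb for the transporter and 1,670 for the regulator. Raw totals would therefore rank them backwards in all three runs.

Length would cancel if you were comparing a gene with itself, such as the fraction remaining with and without rifampin. Here you are comparing two different genes, and the length difference is bigger than the count difference, so use reads per kb or TPM. Treat the 2.5-fold figure as approximate, since library preparation does not recover all sequences equally. Size selection tends to under-recover very short messages, which would make the regulator's true lead larger.

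This tells you which message is more abundant after rifampin, but the regulator could simply have started higher. To say which survives better, compare each gene's rifampin-treated value with its own untreated value, then see whether the gap between those two ratios changes from fed to starved cells.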